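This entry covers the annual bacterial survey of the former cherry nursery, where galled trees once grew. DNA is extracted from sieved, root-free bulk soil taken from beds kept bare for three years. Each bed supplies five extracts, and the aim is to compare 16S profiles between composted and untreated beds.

1. Confirm that the extracts are from bulk soil. Organelle reads swamp libraries when DNA is overwhelmingly from plants, which these bare beds rule out.
2. Amplify with the standard soil primers, then clean, index and sequence alongside a blank. Chloroplast-discriminating primers and host blockers are unnecessary here.
3. Classify the reads and check that bacteria dominate. Host carryover and its remedies vary among labs, so pilot any future tissue samples separately.
4. Compare beds at equal depth under one protocol, because changing primers shifts community profiles.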